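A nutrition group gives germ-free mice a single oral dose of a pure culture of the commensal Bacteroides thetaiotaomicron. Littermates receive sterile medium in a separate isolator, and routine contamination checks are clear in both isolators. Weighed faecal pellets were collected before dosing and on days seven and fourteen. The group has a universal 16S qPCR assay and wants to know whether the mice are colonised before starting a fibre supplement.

Start from what produces the signal. A universal assay measures T = D + N + B, where D comes from the introduced organism, N from native bacteria and B from background DNA in reagents and food.

In antibiotic-treated mice, survivors can restore N within days. T then returns to normal whether or not the transfer worked, and only composition can establish engraftment. These recipients were germ-free, so N is zero. They received one strain, so there is also no partly assembled community hiding within the total. It follows that D = T − B, and ordinary qPCR answers the question.

1. Extract DNA from each weighed pellet by the same procedure, and include extraction blanks.

2. Run samples in replicate beside no-template controls and a dilution series of known copy number. Run a dilution of the extracts to check for inhibition.

3. Fit the standards to Cq = a + b × log10(copies). Each reaction then contains 10^((Cq − a)/b) copies.

4. Multiply by any dilution factor and by the elution volume divided by the template volume. Divide by pellet mass to obtain T in copies per gram.

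5. Estimate B from the predose pellets and the littermates given sterile medium, and subtract it. Sterilised food can contain bacterial DNA, so a faint signal is unsurprising.

6. Compare days seven and fourteen for each mouse. An inoculum that merely passed through would have been cleared, so a steady signal several orders of magnitude above background means that the organism is multiplying in the gut.

7. Continue the usual isolator contamination checks, which support attributing the signal to the strain that was given.

If both dates show a high, steady load, record the mice as colonised and begin the supplement. There is no need to alter the dosing route or build a panel of donor markers.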